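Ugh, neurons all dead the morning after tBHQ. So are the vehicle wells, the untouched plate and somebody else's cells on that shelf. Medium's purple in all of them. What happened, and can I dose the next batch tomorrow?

The incubator almost certainly lost its CO2. Without it, bicarbonate medium turns alkaline, phenol red goes purple, and neurons can die overnight. The untouched plate and your colleague's cells mean you can't blame tBHQ. You can dose tomorrow if the next batch is healthy, wasn't exposed, and goes into an incubator with verified CO2.

Move any surviving cultures to another incubator now and warn the other users, then check these in order.

1. The supply may have run out or been cut off. Look at the cylinder gauges, valves, tubing and any changeover unit, and replace or reconnect as needed. If a cylinder emptied unusually fast, test the fittings with soapy water.

2. The door may have been ajar or sealing badly. Check the inner latch and gasket, and look for a temperature dip in the log.

3. The sensor may have drifted, so a display reading 5% doesn't clear it. Measure with an independent CO2 analyser, then recalibrate or book a service if they disagree.

For quick confirmation, put a purple plate in a working incubator. If it returns to red within an hour or two, that fits CO2 loss. If vented cultures on other shelves stayed normal all night, check the pH of any medium you and your colleague shared instead.

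After the fix, leave a dish of fresh medium on that shelf overnight. It should be its usual red in the morning, around pH 7.2 to 7.4. Judge it immediately, since it turns pink on the bench. If it fails, borrow space elsewhere.

If the next batch was in the affected incubator, I would use another prep even if the cells look alive, because the stress could distort your Nrf2 baseline. Otherwise, keep your planned dose and make the tBHQ fresh. This run told you nothing about its toxicity, so include a couple of lower concentrations if you haven't already tested it on these neurons.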